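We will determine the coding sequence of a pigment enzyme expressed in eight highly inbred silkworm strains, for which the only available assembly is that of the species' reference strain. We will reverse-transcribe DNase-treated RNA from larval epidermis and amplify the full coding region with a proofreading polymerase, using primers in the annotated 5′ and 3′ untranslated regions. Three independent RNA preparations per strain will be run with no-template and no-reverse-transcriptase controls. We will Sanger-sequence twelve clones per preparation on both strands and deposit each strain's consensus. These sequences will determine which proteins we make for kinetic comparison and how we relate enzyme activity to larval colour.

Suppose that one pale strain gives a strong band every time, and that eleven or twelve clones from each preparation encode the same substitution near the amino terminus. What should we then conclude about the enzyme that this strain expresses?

The same substitution in nearly every clone from three independent RNA preparations is very unlikely to be a copying error. Reading both strands excludes a base-calling artefact, and clean controls would argue against genomic DNA or contaminated reagents. Inbreeding makes a second segregating allele unlikely, and an occasional discordant clone need not be troubling. I would accept that this strain makes a transcript encoding the substitution.

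The weakness is that every clone must come from an RNA carrying both primer sites, and those sites were chosen from another strain's assembly. A pale strain could well have a transposon insertion, deletion or splicing defect at a pigment locus. Most of its transcripts might then end early, acquire a different last exon, or begin at a different first exon. None of those would amplify, while a small remainder of normally processed RNA would give a clean product. A duplicated gene with divergent untranslated regions could be missed in the same way. Inbreeding excludes none of this, since one homozygous locus can produce several RNAs.

The strong band offers little reassurance, because endpoint PCR can bring a rare template to the same plateau as an abundant one. Nor do the thirty-six clones help, as they all passed through the same primer pair. An alternative first exon would be especially awkward, since the main protein might not even contain the substituted residue.

This matters for the proposed kinetics. The authors could make a protein that is scarce in the larva and attribute pale colour to its activity, when the real cause is a shortage of full-length enzyme. I cannot say that this is the likelier outcome, but it is a credible one that the design cannot detect.

The supported conclusion is therefore that the amplified transcript carries the substitution, with its share of the gene's output and its effect on colour still unknown. Before proteins are chosen, I would ask for RNA sequencing of the existing epidermal preparations from this strain and a normally pigmented one, assembled without relying on the annotated ends. If the cloned form predominates at comparable abundance, it is the right protein to make. Otherwise, the forms and amounts actually found should guide the comparison.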